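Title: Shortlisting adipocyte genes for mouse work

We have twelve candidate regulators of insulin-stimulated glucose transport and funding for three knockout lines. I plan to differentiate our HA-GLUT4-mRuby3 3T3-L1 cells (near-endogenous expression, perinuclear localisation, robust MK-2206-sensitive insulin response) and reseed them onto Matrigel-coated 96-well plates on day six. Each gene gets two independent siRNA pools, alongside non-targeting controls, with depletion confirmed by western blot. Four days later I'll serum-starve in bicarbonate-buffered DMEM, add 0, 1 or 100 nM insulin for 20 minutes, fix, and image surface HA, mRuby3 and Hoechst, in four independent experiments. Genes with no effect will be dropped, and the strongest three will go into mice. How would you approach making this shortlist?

Let's start with the glucose we care about. To enter an adipocyte, it needs native GLUT4 to be transcribed, translated, stored, delivered to the surface and active once there. Our images follow a tagged copy through the middle of that route, so we need to ask where a real regulator could act unseen.

Gross reporter misbehaviour seems unlikely. Near-endogenous expression argues against saturated sorting machinery, while perinuclear storage and MK-2206 sensitivity support normal Akt-dependent trafficking. The 1 nM dose should reveal sensitivity shifts that 100 nM would mask, and the unstimulated wells catch basal changes. Two pools and western blots reasonably cover off-target effects and failed depletion. Bicarbonate buffering is fine while the plates stay under CO₂.

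The larger gap is at the source. The reporter is presumably driven by a foreign promoter and lacks the native untranslated regions. A knockdown could therefore halve native GLUT4 while leaving the tagged copy untouched, and matching their starting levels doesn't prevent that. If a knockdown instead sends both proteins to degradation, surface HA and mRuby3 may fall together, leaving their ratio nearly normal. The separate channels would help with that second case, but neither sees the first, nor a change in transporter activity. Any of these could matter in a mouse, yet we would drop the gene as having no effect.

I would keep the imaging screen and make one addition before discarding anything: measure 2-deoxyglucose uptake for all twelve knockdowns in parental 3T3-L1 adipocytes, at the same insulin doses, normalised to cell content and with cytochalasin B background subtracted. We would rank on insulin-stimulated uptake and use the images to tell which hits act through trafficking. I'm fairly confident the blind spot is real, though I can't say whether any of these twelve falls in it, and checking costs little beside one mouse line.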